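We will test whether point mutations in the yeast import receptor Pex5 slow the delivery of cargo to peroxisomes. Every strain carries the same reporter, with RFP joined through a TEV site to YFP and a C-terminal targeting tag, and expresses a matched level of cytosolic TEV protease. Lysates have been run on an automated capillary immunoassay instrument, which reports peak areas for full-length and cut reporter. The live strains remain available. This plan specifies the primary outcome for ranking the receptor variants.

The primary outcome will come from confocal imaging of RFP. Capillary peaks, like blot bands, cannot show where cleavage happened. Protease probably enters peroxisomes bound to cargo and keeps cutting, which would make different receptors look alike. RFP freed inside remains inside.

We will locate peroxisomes by YFP and calculate B, the background-subtracted ratio of mean peroxisomal to mean cytosolic RFP brightness. Variants will be ranked by the imported fraction, f = Bv/(Bv + 1 − v), with lower values indicating slower import. Because receptor mutations may change peroxisomes, each strain's v will be estimated as mean peroxisome volume times number per unit cell volume.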